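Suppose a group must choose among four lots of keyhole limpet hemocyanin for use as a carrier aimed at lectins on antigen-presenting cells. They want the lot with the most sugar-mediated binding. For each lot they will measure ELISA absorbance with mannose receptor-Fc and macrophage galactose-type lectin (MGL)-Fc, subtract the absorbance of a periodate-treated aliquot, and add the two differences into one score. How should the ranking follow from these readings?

For one receptor, write the background-corrected native signal as N = P + G, where G depends on glycan and P does not. The proposed subtraction assumes that the oxidized signal O equals P.

Periodate, however, converts vicinal diols to aldehydes and spares residues that lack them. Let s be the surviving fraction of the original glycan signal, and C the net signal introduced by modification. Then O = P + sG + C, and

N − O = (1 − s)G − C.

Nothing ensures that s and C vanish. On plate-bound keyhole limpet hemocyanin, oxidation lowers mannose receptor binding but raises MGL binding. The MGL difference is then negative, and the summed score penalizes a lot for binding that its native form never had. This follows whether C comes from exposed galactose or from aldehydes and crosslinks, which is unsettled.

A PNGase F digest involves no oxidation. In the same simple model it gives D = P + rG, where r is the fraction of glycan signal remaining. Thus N − D = (1 − r)G measures the enzyme-sensitive part of binding, and O exceeding both N and D identifies a periodate-specific gain. The procedure follows.

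1. Prepare native, oxidized and digested portions of every lot.
2. Where denaturation causes aggregation, dialyze 1 mg into 130 mM glycine, 2.5 mM EDTA, pH 8.6, heat at 60 °C for 15 minutes, cool, and incubate with 2 μl PNGase F for 24 hours at 37 °C. This leaves more glycan, so treat all lots alike. Include dissociated, undigested protein.
3. Dialyze treated portions into Tris with 5 mM each of magnesium and calcium chloride, pH 7.2, and coat all forms equally overnight at 4 °C.
4. Block, add each receptor at 1 μg/ml in TBS with 10 mM calcium chloride for two hours at room temperature, wash, and detect with an anti-IgG enzyme conjugate.
5. Tabulate N, O and D separately for each receptor, keeping O out of the score.

Expect MGL to give a low N and a similar D, offering little basis for ranking. In that case, choose the lot with the largest N − D for mannose receptor.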